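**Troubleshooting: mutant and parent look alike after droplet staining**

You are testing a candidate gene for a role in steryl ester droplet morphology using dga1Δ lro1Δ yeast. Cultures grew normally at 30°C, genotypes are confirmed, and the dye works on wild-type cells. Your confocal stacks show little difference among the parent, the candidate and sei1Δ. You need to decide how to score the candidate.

**Likely cause:** At this temperature, the strain's droplets are too few and too small to display much of a defect, even without seipin. Leave the candidate unscored.

**Remedy:** Start fresh cultures at OD600 0.1 and shake them at 37°C for 24 hours to raise their steryl ester content. Restain once you have verified stationary phase and viability.

**Check:** Most parental cells should now hold three or more droplets, and sei1Δ should show both minute and oversized ones. If either check fails, a normal-looking candidate remains inconclusive.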